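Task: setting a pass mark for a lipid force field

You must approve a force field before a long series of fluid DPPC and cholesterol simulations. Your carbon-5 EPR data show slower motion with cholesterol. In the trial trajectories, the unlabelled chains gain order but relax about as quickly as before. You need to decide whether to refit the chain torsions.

Do not refit on this evidence. Cholesterol can slow a nitroxide about twofold while ordering host segments without slowing their relaxation. The speed-up from a fixed-diffusion cone model is also an unsuitable target.

Simulate both species. Build unit axes u from the cross products of the probe's N–C bonds and of the host's carbon-5 C–H bonds. Fit each ⟨P2(u(0)·u(t))⟩ with two exponentials and a plateau, reporting order (the plateau's square root) and amplitude-weighted time separately. Judge the probe against EPR. Since results elsewhere are mixed, check the host against NMR relaxation before approving.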